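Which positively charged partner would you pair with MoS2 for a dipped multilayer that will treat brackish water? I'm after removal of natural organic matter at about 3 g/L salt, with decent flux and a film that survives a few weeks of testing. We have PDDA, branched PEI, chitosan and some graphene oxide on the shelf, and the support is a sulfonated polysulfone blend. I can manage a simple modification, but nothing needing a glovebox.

I would use PDDA, preferably carried on reduced graphene oxide similar in size to your MoS2. Its charge is independent of pH, and the sheets should limit restacking and swelling in salt. Graphene oxide alone is negative, so heat it with excess PDDA at about 90 °C for several hours, wash by centrifuging and confirm a positive zeta potential.

Wash the support, then alternate 15 minute dips in this and MoS2, both at 0.5 g/L and pH 7, rinsing between them. Plain PDDA (1 to 2 g/L in 50 mM NaCl) is simpler but may swell more. Keep salt out of the MoS2 bath, where it causes aggregation. Start with about nine bilayers, staying below twelve, and finish on MoS2 or graphene oxide, since a negative surface repels humic material and fouls less.

After the final rinse, dry at 60 °C for 10 minutes before immersing, because never-dried films can peel off this support. Expect some flux loss, more with plain PDDA, and avoid complete drying, which collapses pores.

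Branched PEI is the better choice if the film still sheds, because it can be crosslinked. Deposit at 1 g/L near pH 7, treat the finished film with 0.5% glutaraldehyde for 30 minutes in a hood, and expect some flux loss. Chitosan loses most of its charge above about pH 6.5, so I would skip it.

Soak a coupon in your feed for a week first, checking flux and UV254 rejection before and after. Include calcium, which worsens organic fouling, and run a bare support as a control. Avoid bleach for cleaning, as it oxidises MoS2.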